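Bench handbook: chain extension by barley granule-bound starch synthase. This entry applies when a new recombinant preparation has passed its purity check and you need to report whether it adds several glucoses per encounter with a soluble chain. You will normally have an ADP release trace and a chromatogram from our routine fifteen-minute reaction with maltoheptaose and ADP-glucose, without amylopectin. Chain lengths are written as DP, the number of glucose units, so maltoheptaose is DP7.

Multiply extended chains arise either because the enzyme holds on or because it rebinds released products. DP8 reacts roughly three times faster than DP7, so the routine reaction confuses these routes.

1. Measure relative rates, k(n), for each length n at equal, subsaturating molarity, because assuming equal rates understates rebinding.
2. Run DP9 beside maltotriose, using 5 mM acceptor and 7.5 mM ADP-glucose. DP9 starts above the jump, while maltotriose reveals the transition as DP7 accumulates.
3. Sample from a few percent conversion, stopping at donor depletion, because reversal then scrambles lengths.
4. Model molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) to see what rebinding alone produces. Hold k constant beyond your longest acceptor, then vary it. At matched glucose incorporation, look for an early tail exceeding the model.
5. Extrapolate the multiply extended share of DP9's products to zero conversion. Rebinding vanishes there, so a positive intercept supports processivity.
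6. Report each length separately, because the mechanism can change. Treat the DP8 threshold as provisional, since profiles show retention only indirectly.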